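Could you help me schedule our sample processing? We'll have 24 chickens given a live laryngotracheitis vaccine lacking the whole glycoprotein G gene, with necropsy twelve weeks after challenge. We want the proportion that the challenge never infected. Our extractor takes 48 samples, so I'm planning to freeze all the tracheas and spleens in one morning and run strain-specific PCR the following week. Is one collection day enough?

The timetable depends on what you must collect, and you are asking one late sample to speak for twelve weeks. Early effects often wear away over such a wait. Silenced yeast chromatin, for example, strongly excludes an induced polymerase at first, but leaks under prolonged exposure, possibly through brief openings. Measured late, the initial block is largely missed.

In your birds, the thing missed would be an infection since brought under control, so your protected proportion could be too high. Freezing everything whole would also destroy the live cells needed to check.

After nef-deleted SIV vaccination, PCR-negative macaques can show lymph node T cell responses or tissue staining for Nef, probably marking controlled infection. Your deleted protein might work similarly, provided it distinguishes known infected birds from vaccine-only controls.

Book only as many birds per day as you can process fresh. Chickens lack typical lymph nodes, so test spleen T cells against glycoprotein G peptides, and fix trachea for blind staining, keeping portions for PCR. In the analysis, separate birds with only these traces from the overtly infected and the wholly negative.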